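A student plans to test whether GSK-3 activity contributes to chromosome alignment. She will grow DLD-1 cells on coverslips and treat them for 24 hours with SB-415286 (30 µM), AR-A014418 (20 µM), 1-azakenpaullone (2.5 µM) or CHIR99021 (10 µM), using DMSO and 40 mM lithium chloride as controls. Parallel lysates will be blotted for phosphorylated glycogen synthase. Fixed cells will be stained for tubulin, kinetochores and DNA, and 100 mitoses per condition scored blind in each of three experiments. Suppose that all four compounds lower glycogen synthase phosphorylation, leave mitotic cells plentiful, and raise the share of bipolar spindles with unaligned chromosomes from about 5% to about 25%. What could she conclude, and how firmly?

If her conclusion proved wrong despite good blots, I would look first at what those blots cannot see. Lower glycogen synthase phosphorylation shows that GSK-3 was inhibited, but says nothing about other kinases. Cdk1 is the obvious candidate, since it is related and governs mitosis.

For that to explain the result, all four compounds would have to inhibit Cdk1 appreciably in cells. Strong inhibition would hold cells in G2 or push them out of mitosis, yet mitotic cells remain plentiful. Partial inhibition is harder to exclude, but these compounds have different scaffolds and off-target profiles. CHIR99021 and 1-azakenpaullone in particular strongly favour GSK-3 over Cdk1, and cellular ATP reduces their effective potency. I find it unlikely that all four would produce the same fivefold increase through a shared off-target.

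I also wonder what a fixed image means here. A bipolar spindle with unaligned chromosomes could belong to a cell that is aligning slowly or one that will never finish. Either is an alignment defect, so this limits the detail of her claim without overturning it.

I think she can conclude, fairly firmly, that GSK-3 activity contributes to timely chromosome alignment in DLD-1 cells. The strength lies in four distinct inhibitors agreeing, with evidence that each reached its target. She cannot yet say that GSK-3 acts directly at the spindle, since 24 hours allows transcriptional effects. Depleting both GSK-3 isoforms would strengthen the attribution, and live imaging would separate delay from failure.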